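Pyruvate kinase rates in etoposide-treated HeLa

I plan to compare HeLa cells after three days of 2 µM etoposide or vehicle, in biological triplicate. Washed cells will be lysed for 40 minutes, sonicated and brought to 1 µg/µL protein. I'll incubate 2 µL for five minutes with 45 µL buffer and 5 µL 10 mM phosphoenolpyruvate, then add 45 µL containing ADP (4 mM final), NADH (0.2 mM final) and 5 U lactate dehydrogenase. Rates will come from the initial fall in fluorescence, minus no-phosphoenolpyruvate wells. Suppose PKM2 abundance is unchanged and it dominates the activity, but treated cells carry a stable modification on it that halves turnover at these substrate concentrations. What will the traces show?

Each well contains about 19 nmol NADH and 50 nmol phosphoenolpyruvate. At a rough activity of 1–3 U/mg, 2 µg of lysate consumes 2–6 nmol per minute, so NADH should last about three to ten minutes. That allows an initial slope if reading starts promptly.

Differences in the coupling reaction could mimic inhibition only if it approached being limiting. Five units of lactate dehydrogenase provide roughly a thousandfold excess, swamping any change in the endogenous enzyme. Background NADH oxidation is removed by the no-phosphoenolpyruvate wells.

Optical differences are also unlikely to matter, because the cells are washed and the lysate is diluted about fiftyfold. NADH at 0.2 mM does absorb enough excitation light to make fluorescence somewhat nonlinear, but both groups start at the same concentration, so their early slopes share nearly the same scaling.

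Both traces should therefore fall approximately linearly at first, with the treated lysate showing about half the blank-corrected slope of vehicle, or slightly more if other isoforms contribute. The stable modification should survive lysis and dilution. Blanks should stay nearly flat, and both reactions should reach a similar floor as NADH runs out, with treated samples taking about twice as long.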